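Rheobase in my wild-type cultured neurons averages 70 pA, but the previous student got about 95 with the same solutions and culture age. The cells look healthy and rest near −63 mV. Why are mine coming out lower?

Most likely nothing is wrong. A gap of 70 versus 95 pA is common between people recording healthy cells. I'd check these in order:

1. Your protocols may differ. Longer steps and finer increments give lower values, and 50 pA increments overestimate rheobase by about 20 pA more than 10 pA increments do. Starting voltage matters too: at 300 MΩ, holding at −70 instead of −63 mV adds roughly 23 pA. Match the settings in their raw files.

2. You may choose smaller cells, which need less current. Lower capacitance and higher input resistance would show this, so compare cells of similar size. Higher resistance at the same capacitance could mean tighter seals.

3. Your cultures may differ by chance. Plot the mean for each preparation, and collect at least three before trusting the gap.

4. Your bath may be cooler, which usually raises input resistance. Measure beside the coverslip and match their temperature.

The quickest check is to run ten of their files and ten of yours through the same analysis, comparing baseline voltage, input resistance, capacitance and spike threshold. If the files are gone, try both starting voltages and increments in a few of your own cells. If you normally start right after break-in, also repeat the steps ten minutes later, since the mechanical stimulus of sealing may briefly lower threshold a little.

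Should the gap remain, keep your protocol fixed and use your own wild-type controls, recorded alongside each experimental group.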